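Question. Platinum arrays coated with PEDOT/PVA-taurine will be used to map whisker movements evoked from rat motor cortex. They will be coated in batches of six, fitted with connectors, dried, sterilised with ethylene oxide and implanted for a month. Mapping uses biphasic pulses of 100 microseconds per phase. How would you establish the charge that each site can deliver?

Model answer. The device is processed between manufacture and use. Processing can alter a material, so an early measurement may describe a state that no longer exists. Here, drying and sterilisation together tend to lower the coating's charge injection limit, for reasons still unproven. A value from fresh arrays could therefore permit mapping currents that over-polarise the sites.

I would measure the limit on sterilised, aerated and fully rehydrated arrays. Charge storage capacity is no substitute, since it can initially look unchanged. In buffered saline, I would raise the pulse current until the voltage ending the cathodic phase, minus the access voltage, reached −0.6 V against Ag/AgCl. That current times phase width, divided by geometric area, is the pre-implant baseline. I would then recheck polarisation in the cortex before mapping.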